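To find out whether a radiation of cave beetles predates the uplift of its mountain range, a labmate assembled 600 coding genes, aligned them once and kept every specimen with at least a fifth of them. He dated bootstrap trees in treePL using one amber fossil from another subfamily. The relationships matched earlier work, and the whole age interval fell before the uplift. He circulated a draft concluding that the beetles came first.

Molecular dates rest on relative branch lengths, which sequence processing can change without altering any relationship. His crown age is approximately the fossil calibration multiplied by the ratio of crown depth to calibrated node depth. Misaligned outgroups or fragmentary specimens could shift it by tens of percent, and every bootstrap replicate would share that shift.

Before drawing his conclusion, he should align the genes both with and without a codon-aware method, then filter each alignment at about 15%, 50% and 80% of genes per specimen, retaining the beetles that define both nodes. Each version needs fresh branch lengths, cross-validated smoothing and dated bootstraps under the same calibration. If intervals separate, he should inspect outgroups and long tips, and test single changes on shared taxa. He should also vary the calibration and clock model for the preferred and extreme versions.

The draft should list every estimate and lead with their sensitivity range. The direction of any movement cannot be predicted. If that range overlaps the uplift, the order of events remains unresolved.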